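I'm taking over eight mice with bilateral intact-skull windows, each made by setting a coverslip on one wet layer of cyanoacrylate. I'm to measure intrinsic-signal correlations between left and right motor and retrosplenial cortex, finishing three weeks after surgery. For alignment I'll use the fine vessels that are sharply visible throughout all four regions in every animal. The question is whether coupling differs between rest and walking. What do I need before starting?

The construction makes me pause. Cyanoacrylate coverslipped as one wet layer leaves permanent blind patches, mostly toward the rim. They matter when they cover something I'm analyzing, and for left–right correlations, losing one pixel also loses its pairing with the other side.

If I were building new windows, I'd default to UV-cured NOA61 and clear the bubbles before curing, since it leaves fewer patches and shows more vessels. I'd check it against our own method too, because labs get differing results. Whether its advantage comes from curing on demand is unresolved.

But my alignment vessels are sharp throughout all four regions in every mouse. Those regions include both members of each mirror pair, so any patches lie outside the pixels I need. Three weeks also falls within the roughly four for which such a window is adequate. Replacing these animals would recover no missing data.

I'll keep the existing windows, register the sessions to the vessels, and compare the correlations between rest and walking as planned.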